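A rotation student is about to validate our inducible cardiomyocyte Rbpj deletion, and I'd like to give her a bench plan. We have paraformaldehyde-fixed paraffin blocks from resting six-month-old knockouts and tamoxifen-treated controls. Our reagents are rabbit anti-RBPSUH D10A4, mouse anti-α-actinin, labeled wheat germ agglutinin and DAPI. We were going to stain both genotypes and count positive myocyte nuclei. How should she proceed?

Have her stain control and knockout sections side by side with the D10A4 you already own. Resting hearts pose a problem when the antibody is T6709, whose signal seems tied to Notch activation and can be missing even from normal myocardium. Your antibody recognizes total RBPJ, for which RBPSUH is another name, so the standard plan is sound.

1. Dewax and rehydrate the sections, then perform heat retrieval at pH 9.
2. Block with 5% BSA.
3. Incubate overnight at 4°C with D10A4 and anti-α-actinin. Their different hosts allow them to go on together. Try D10A4 at 1:300 first, and dilute toward 1:2,000 if she uses amplification.
4. Wash, then apply fluorescent anti-rabbit and anti-mouse secondaries for one hour at room temperature. Counterstain with wheat germ agglutinin and DAPI so she can tell myocyte nuclei from those of closely adjoining cells.
5. Select the condition giving the cleanest separation between genotypes, and hold it and the imaging settings constant for all animals.
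6. Inspect the slides before scoring. Control myocytes should have distinct nuclear staining with a little cytoplasmic signal. Non-myocytes in the knockouts should remain positive, showing that the stain worked on those sections.
7. Find the fraction of myocyte nuclei that are positive in each heart. Estimated protein loss is 1 − (mean fraction in knockouts ÷ mean fraction in controls).

What is known about these antibodies comes largely from qualitative chromogenic work, and laboratories do not all agree. She should therefore try one heart of each genotype first and confirm the pattern in step 6 under her own fluorescence conditions. Once she sees it, she can process the remaining blocks as you intended.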